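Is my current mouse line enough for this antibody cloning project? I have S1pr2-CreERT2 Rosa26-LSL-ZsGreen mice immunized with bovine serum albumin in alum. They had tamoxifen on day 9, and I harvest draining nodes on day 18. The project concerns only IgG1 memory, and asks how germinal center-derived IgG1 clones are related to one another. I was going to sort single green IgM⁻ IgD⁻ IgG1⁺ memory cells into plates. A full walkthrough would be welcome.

Your line is enough, and your gate suits the question.

This driver causes difficulty when someone wants all germinal center (GC) memory. Throughout the response it also labels activated B cells that take a direct route to memory, so about half of green memory can be GC-independent, even if tamoxifen is delayed. Recovering the whole GC-derived pool then calls for a division-history reporter, such as doxycycline-controlled H2B-mCherry. An isotype gate would lose the unswitched half of that pool.

You are studying only IgG1 memory. With protein in alum, the labeled cells from the direct route are almost entirely unswitched, so your gate already excludes them, and the IgM⁺ GC progeny were never your target. Proceed normally.

1. Prepare a cold single-cell suspension from each mouse's nodes, filter it, and block Fc receptors.
2. Stain with B220-BV605, CD38-Pacific Blue, GL7-eFluor 660, CD95-PE-Cy7, IgD-BV786, and IgM-PerCP-eFluor 710, adding anti-IgG1 in a free channel such as PE.
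3. Place the viability dye and CD4, CD8, NK1.1, and F4/80 in the near-infrared dump channel.
4. Compensate with single-color controls, and set the IgG1 boundary with a fluorescence-minus-one control.
5. Gate live, dump-negative singlets, followed by B220⁺, CD38⁺ GL7⁻, ZsGreen⁺, IgM⁻ IgD⁻, and IgG1⁺ cells.
6. Leave out antigen bait as a test of origin. It misses most GC-derived memory and can favor GC-independent cells. You can test binding once the antibodies are expressed.
7. Index-sort one cell per well into lysis buffer, amplify the heavy and light chains, and group clones by V and J usage and junction similarity.
8. Report the cells as predominantly GC-derived IgG1 memory, and keep your conclusions to that subset.

Results are not uniform across labs, and switching can occur outside GCs, so check your own sequences. Most should carry somatic mutations, and a large unmutated fraction would be a reason to revisit their origin.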